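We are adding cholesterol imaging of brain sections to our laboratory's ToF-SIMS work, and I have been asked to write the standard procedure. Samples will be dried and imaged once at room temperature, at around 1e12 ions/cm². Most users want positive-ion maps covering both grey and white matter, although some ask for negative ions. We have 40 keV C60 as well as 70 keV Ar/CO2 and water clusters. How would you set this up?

Make water clusters your starting beam, and confirm them on spare tissue before fixing the procedure. They bring out cholesterol in grey and white matter alike. Ar/CO2 looks attractive for its low fragmentation, but a fixed dose rewards efficient ejection and ionisation too. Its impacts carry little energy per unit mass, and it lacks water's boost to ionisation.

1. Decide on the ion first. For positive m/z 369.35, expect C60 to give more counts than Ar/CO2 even though it fragments more. Ar/CO2 can all but lose grey matter. C60 gives the strongest tissue signal in some laboratories and hardly detects grey-matter cholesterol in others, and whether beam energy explains this is unknown. For negative m/z 385.35, or accompanying intact lipids, use water.

2. Calculate cluster size as n = beam energy / (target energy per mass × mean constituent mass). With water at 18 u and 70,000 eV, use 0.20 eV/u for positive ions, giving n near 20,000, and 0.35 eV/u for negative ions, giving n near 11,000. For Ar/CO2, try 0.35 and 0.5 eV/u respectively, but do not expect tuning to lift it above C60 in positive mode. These targets apply to films, so treat them as starting values.

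3. Compare the beams on unused tissue at an identical dose. Average about five areas in cortex and five in corpus callosum, and calculate yield = counts / (dose × area) for each region. Water beats C60 on pure films, but may or may not do so in your sections. The rankings rest on one instrument model and few replicates.

4. Inspect the maps for cholesterol across the whole section. Recheck nearly empty grey matter with water, since it suggests low sensitivity or matrix suppression.

5. Check the corpus callosum-to-cortex ratio against independent concentration measurements. Favour water when relative abundance matters, as it appears less affected by the matrix.

Restrict the procedure to low-dose imaging of dried sections. C60's edge over Ar/CO2 cannot be assumed for high doses, depth profiles or frozen-hydrated tissue.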